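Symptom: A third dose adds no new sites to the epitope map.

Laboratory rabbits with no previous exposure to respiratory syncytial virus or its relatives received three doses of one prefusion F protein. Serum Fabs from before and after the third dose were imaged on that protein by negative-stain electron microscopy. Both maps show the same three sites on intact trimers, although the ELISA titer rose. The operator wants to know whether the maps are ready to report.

Such maps arise when a booster expands B cells against sites already targeted, raising the titer without adding footprints. Boosted sites can be hidden when subjects were primed by an older, related antigen, because recalled Fabs may fall off the vaccine protein during purification. That calls for mapping both bleeds on the older antigen too. These rabbits have only ever met this F protein, so you have already imaged their priming antigen. Report the three sites as they stand, describe others as undetected, and use the ELISA to quantify the rise.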